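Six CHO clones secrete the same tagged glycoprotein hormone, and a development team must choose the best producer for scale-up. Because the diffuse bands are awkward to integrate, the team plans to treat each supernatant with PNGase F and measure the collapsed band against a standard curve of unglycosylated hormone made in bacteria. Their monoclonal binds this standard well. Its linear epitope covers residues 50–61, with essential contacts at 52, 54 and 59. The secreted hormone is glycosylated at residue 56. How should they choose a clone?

1. The usual first move is to pick the clone with the darkest digested band. Why might that select the wrong one?

Digestion converts glycosylated asparagine 56 to aspartate, introducing a charge between essential contacts. Those molecules may become invisible, while any that were never glycosylated there remain detectable. The darkest band could then belong to the clone that glycosylates least completely.

2. Does the bacterial standard protect the yield estimates?

It does not. The standard retains asparagine 56, so it can give an excellent curve while the samples read near zero. Neither binding without sugar nor the absence of 56 from the contact list establishes that the digested hormone will bind.

3. What should the team do before choosing?

The effect is thinly documented, so they should test their own antibody. They should blot equal amounts of mock-treated and digested hormone with the monoclonal and with an antibody to a tag far from the glycans, confirming recovery by protein stain beside an enzyme-only lane. If only the monoclonal signal falls, they should rank the clones by the tag signal.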